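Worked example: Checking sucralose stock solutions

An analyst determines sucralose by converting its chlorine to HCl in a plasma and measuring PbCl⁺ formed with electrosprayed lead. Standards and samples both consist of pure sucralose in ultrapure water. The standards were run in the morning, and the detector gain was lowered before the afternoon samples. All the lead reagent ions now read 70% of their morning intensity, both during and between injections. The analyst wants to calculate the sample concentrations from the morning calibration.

Scaling to reagent ions misleads when a matrix acid converts them into other reactive ions. With chloride-selective lead, phosphate causes about three times as much reagent loss as chlorine signal loss, probably because PbH₂PO₄⁺ still ionizes HCl.

These solutions, however, contain only sucralose and water, and the decrease persists between injections. The lower gain has reduced the readings for reagent and analyte ions alike, so ordinary normalization is appropriate. Divide each blank-subtracted afternoon PbCl⁺ area by 0.70, read its concentration from the morning curve, and run the usual check standard.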